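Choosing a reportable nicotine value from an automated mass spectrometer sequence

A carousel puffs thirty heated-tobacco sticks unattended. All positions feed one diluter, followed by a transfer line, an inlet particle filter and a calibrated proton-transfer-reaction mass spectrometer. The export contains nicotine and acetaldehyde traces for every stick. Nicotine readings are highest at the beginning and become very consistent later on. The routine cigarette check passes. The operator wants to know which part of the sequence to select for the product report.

Likely explanation: Residue in the shared line and filter can become an expanding reservoir that captures nicotine and gives it back slowly. The consistent late values may therefore be too low. This happens ahead of the detector, and cigarettes can pass without revealing it.

Remedy: Select the beginning of a sequence that started clean. Disable any setting that discards initial sticks as conditioning.

1. Install short, clean tubing and a new filter. Watch the inlet flow, and dilute enough to limit loading while keeping the nicotine tail quantifiable.

2. Record a diagnostic sequence of at least ten sticks. For each, calculate lag as nicotine peak time minus acetaldehyde peak time. The two should initially coincide.

3. Obtain each yield from Y = Q × ∫(C − background) dt. Q is total diluted flow, rather than the instrument's inlet flow, and C is diluted mass concentration at the same temperature and pressure. Integrate the entire tail. Estimates from peak height are only upper limits.

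4. Accept sticks from the first onward, ending before lag rises or yield declines. Provisional limits are a lag increase of more than one acquisition interval, or a loss exceeding two standard deviations of replicate first sticks. These limits have not been validated.

5. Split the carousel programme into runs of that length, initially three or four sticks, with cleaning and a filter change between them.

6. Average each run's accepted yields. Report the mean and spread across runs, and state the stopping rule.

Verification: Cleaning should restore both signal size and timing. Air-only puffs will expose carryover. Compare against pads analysed by chromatography, since even an unused filter can remove droplet-borne nicotine.

Limits: Evidence is sparse, so establish the onset for your instrument and product. A hot detector does not protect the upstream path, and heating the whole path needs testing. Longer sequences are acceptable where timing and recovery prove stable.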